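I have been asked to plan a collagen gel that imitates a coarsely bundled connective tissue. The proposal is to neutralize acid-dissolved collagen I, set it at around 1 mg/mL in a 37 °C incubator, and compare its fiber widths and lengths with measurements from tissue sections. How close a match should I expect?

What stands out is that this dilute collagen will assemble with nothing crowding it. That gives a fine mesh, so I should expect a poor match to coarse bundles.

My first candidate is 8 kDa polyethylene glycol (PEG) at 100% fractional volume occupancy, or about 200 mg/mL final if its radius is 2.5 nm. In Sigma rat-tail collagen near this concentration, it can give long, thick bundles, whereas larger PEG gives smaller fibers. Sizes and ranking may shift with our preparation, so I need a day without cells to find out.

I'll mix neutralized, double-strength collagen 1:1 with PEG in PBS to reach 0%, 50% and 100% occupancy, three gels each, next to the proposed recipe. All get an hour at 37 °C, two rinses and identical imaging. Cold gelation may not give those bundles, but with so little evidence I could include a 4 °C set.

If PEG gives uniform bundles nearer the tissue, I'll adopt it after stiffness and viability checks. If it gives clumps or finer fibers, I'll change the dose or the method.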